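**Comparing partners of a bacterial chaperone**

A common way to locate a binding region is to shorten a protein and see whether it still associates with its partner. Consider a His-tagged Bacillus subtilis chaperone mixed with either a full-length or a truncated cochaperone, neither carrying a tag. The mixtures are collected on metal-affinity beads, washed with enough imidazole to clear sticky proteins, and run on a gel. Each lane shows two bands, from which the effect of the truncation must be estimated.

The chaperone band looks like a convenient loading control, but it serves that purpose only when its recovery is unrelated to binding. Imidazole removes some tagged protein along with contaminants, and a complex may be retained better than the tagged protein alone. Both bands then grow together, and taking their ratio erases part of the truncation's effect. The mechanism and frequency of this behavior are not established, so each pair needs checking.

Use identical chaperone inputs, bead volumes, washes and gel loadings. Include a chaperone-only sample and a chaperone-free blank for each cochaperone at every dose. Read amounts from each protein's own standards on the same gel, and calculate at matched doses:

**Bound cochaperone = amount with chaperone − amount in blank**

**Relative binding = bound truncated / bound full-length**

Display chaperone recovery beside these values. If replicates differ from the chaperone-only sample merely by random scatter, normalization is acceptable and may reduce noise. A consistent trend with dose or construct rules it out.

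Because the result reflects both association and survival through washing, it is not an affinity. Verify any defect with another capture method.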